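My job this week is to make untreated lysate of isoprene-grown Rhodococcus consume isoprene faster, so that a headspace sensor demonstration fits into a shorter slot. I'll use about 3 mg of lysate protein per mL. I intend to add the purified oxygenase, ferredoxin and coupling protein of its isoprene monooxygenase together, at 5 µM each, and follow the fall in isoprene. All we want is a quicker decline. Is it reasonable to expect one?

Adding the three proteins together is the essential step, and my plan already does it. The slowdown comes when oxygenase goes into this lysate by itself, where 5 µM removes about half the activity. With matching ferredoxin and coupling protein, I can expect around twice the unsupplemented rate.

A partners-only vial would matter if I wanted to credit the gain to the added oxygenase, but faster consumption serves the demonstration whichever protein provides it. I'll add all three at 5 µM and go ahead.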